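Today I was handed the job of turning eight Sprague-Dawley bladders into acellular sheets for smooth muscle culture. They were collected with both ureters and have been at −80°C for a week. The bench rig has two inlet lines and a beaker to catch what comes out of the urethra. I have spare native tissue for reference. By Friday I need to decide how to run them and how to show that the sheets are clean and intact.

My first question is where the liquid leaves. If I rely on the urethra, the bladder will inflate. I might hope that this pushes detergent into the wall, but filling leaves roughly two to three times more DNA, thins the tissue and sacrifices much of its collagen and glycosaminoglycan. Perhaps stretch injures the matrix while DNA settles back from stagnant liquid, though that explanation is unproven.

I only need sheets, so I will cut the apex off before any detergent goes in. That matters more than fine-tuning the timings.

The required freeze of at least 24 hours is already done. I will thaw at room temperature, remove the apex, and put a 26-gauge needle into each ureter. With the pump at 3 ml/min, I should see a slack bladder draining steadily through the cut, with no backpressure. If it bulges or holds liquid, I will clear the hole or trim it wider.

Next come 6 hours of 1% Triton X-100, an hour of deionized water and 2 hours of 1% SDS, followed by a 24-hour rinse in deionized water. I will not swap SDS time for Triton, since I would expect more DNA and no matrix benefit.

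The basis for these settings is narrow, so my first two bladders will be a pilot. I will compare DAPI staining, DNA, collagen, glycosaminoglycans and thickness with my reference tissue, looking for no nuclear material and a nearly native wall. A thin wall with nuclei sends me back to the outlet. Only after fixing that will I look for the shortest SDS time that clears them.

I also need wet and dry weights, since dry content = wet content / (1 − water fraction). If DNA exceeds 50 ng/mg dry, I will consider a nuclease step. Finally, an extract must pass a cytotoxicity test before any muscle cells go on.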